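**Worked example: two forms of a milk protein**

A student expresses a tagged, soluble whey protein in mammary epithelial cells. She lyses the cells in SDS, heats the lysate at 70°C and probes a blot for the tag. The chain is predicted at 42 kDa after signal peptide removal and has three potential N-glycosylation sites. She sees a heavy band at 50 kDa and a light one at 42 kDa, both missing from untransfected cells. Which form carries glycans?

The usual reading assigns glycans to the upper band, and it can fail for proteins with many transmembrane helices. Heated in SDS, those proteins can form a discrete aggregate just above their predicted mass while the glycosylated monomer runs below it. This protein is soluble, however, so there is no reason to repeat the extraction in cold, mild detergent. Provisionally assign 50 kDa to the glycoprotein and 42 kDa to the bare chain. Confirm with PNGase F beside a mock digestion, expecting the upper band to collapse toward the lower.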